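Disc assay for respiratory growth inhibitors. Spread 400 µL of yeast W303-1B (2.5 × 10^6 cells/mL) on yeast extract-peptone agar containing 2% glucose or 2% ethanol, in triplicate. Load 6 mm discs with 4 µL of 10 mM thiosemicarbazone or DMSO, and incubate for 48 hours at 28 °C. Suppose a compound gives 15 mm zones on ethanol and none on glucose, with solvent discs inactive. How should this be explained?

Yeast can grow on glucose by fermentation, whereas growth on ethanol requires mitochondrial respiration. The inactive DMSO discs exclude the solvent, and unimpaired growth on glucose argues against general toxicity at this dose.

Could the effect be peculiar to ethanol? The compound would have to be activated by ethanol, sensitise cells to it, or selectively block its assimilation. Thiosemicarbazones are not expected to react appreciably with dilute ethanol at 28 °C, and 2% is a mild exposure for a yeast that makes up to roughly 1% from the glucose in the comparison plates. These compounds can bind zinc, which alcohol dehydrogenase needs, but fermentation also relies on a zinc alcohol dehydrogenase, so general zinc stripping should impair growth on glucose too. A selective hit on an assimilation enzyme is possible, but nothing here points to one, and it is a question for later target identification. The contrast as observed is just what a respiratory inhibitor such as antimycin produces.

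The compound should therefore be scored as a selective inhibitor of respiratory growth, most plausibly acting on mitochondrial function, with its molecular target still unassigned. The 40 nmol diffusing from the disc stops growth across a 15 mm zone where cells must respire, while cells on glucose escape by making their ATP through fermentation.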